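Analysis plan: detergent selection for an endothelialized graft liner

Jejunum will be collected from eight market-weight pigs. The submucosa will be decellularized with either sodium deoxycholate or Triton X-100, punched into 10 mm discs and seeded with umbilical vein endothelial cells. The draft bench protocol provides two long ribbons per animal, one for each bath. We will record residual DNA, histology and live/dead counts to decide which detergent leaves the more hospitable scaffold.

Allocation will change from the draft. Long ribbons can separate the tissue's smooth region from its wrinkled one, giving each bath a different material. Smooth tissue can support endothelial viability tens of points higher, enough to make the poorer detergent win despite equivalent DNA and histology.

After serosa removal, we will photograph both regions, separate them at their visible boundary, and record thickness and native DNA. Pieces from each region of every pig will be randomized to both baths.

The primary outcome will be day-7 viability, because first-day readings can mislead. Discs will be averaged within pig, region and detergent. Subtracting Triton from deoxycholate will give eight differences per region, summarized by their mean and a 95% interval of mean ± 2.36 × SD/√8. Regions will be combined only if these differences agree.

Because the regional effect rests on little evidence, we will also estimate smooth minus wrinkled under each detergent. Any recommendation must hold across pigs and agree with cell spreading, and it will apply to performance in culture only.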